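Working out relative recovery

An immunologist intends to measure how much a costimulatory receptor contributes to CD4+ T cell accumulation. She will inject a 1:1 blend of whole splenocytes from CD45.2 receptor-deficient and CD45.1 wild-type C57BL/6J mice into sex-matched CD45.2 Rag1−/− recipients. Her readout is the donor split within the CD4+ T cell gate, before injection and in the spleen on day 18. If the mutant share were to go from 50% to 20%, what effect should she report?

Let M and W be the numbers of mutant and wild-type CD4+ T cells injected. Engraftment, division and death together multiply these by net factors m and w. The input ratio is M/W, and the harvest ratio is Mm/Ww. Dividing cancels the starting numbers:

harvest ratio/input ratio = m/w.

To read m/w as the receptor's contribution, it must be about 1 when both donors are wild type. For CD8+ T cells in this very transfer, that condition fails, since wild-type CD45.1 cells outnumber their CD45.2 partners severalfold in the day 18 spleen. A CD8+ claim therefore needs a matched group with two wild-type donors.

Her question concerns CD4+ T cells, and those remain balanced with these strains, hosts, tissue and timing. The condition holds, so the input is a suitable reference.

With the supposed percentages, m/w = (20/80)/(50/50) = 0.25, or −2 on a log2 scale. She should calculate that log value for each recipient, average across mice, and report a mean of −2 as fourfold lower competitive recovery of receptor-deficient CD4+ T cells.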